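Dye displacement is meant to rank how well detergent-like compounds bind bacterial surface lipids: more binding frees more dye, giving more light. I read that the light can dwindle again at high doses, probably because compound and lipid form clusters that trap the dye. Even a lipid-free control can look normal.

What I take from this is that a response can turn downward as material accumulates, while the routine checks still pass.

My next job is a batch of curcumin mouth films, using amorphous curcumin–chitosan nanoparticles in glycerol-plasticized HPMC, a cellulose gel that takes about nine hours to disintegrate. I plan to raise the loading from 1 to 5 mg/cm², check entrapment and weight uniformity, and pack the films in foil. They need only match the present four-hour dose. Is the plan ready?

I am assuming that extra hydrophobic material can do no harm, and none of my checks measures the response itself. My loading is their dose, my release is their light, and my entrapment test is their reassuring control. I could pack uniform films that deliver less than the old ones. Their answer, staying at low doses, only helps if I abandon the increase.

So it isn't ready. In this gel, that increase can cut the released mass by more than half, probably because curcumin precipitates before it gets out. I will first compare four-hour release at both loadings, in milligrams per square centimetre, and time disintegration in simulated saliva. Alongside, I'll cast the high loading in hydroxypropyl starch, which breaks up in about six hours and should release most of its drug. I won't spend the batch on propylene glycol or a little polyvinyl alcohol, since neither rescues heavily loaded HPMC.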